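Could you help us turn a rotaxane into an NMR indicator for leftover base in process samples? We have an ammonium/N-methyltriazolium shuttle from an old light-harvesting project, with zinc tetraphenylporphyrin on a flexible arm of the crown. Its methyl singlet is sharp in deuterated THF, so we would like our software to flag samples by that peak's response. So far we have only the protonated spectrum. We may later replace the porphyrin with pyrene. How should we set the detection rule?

The natural first move is to borrow a rule from ordinary shuttles and flag an upfield methyl signal. With your indicator, that could pass samples that contain base. Set the provisional window about 0.6 ppm downfield instead.

1. Map the contacts available in both states. Your flexible arm probably lets the dication fold tightly, with the porphyrin shielding the unoccupied triazolium. When base drives the crown there, the fold relaxes, and the crown's own shielding does not make up the loss.

2. Deprotonate a reference sample and verify shuttling without the methyl. Look for roughly +1.5 ppm at the triazolium C–H, +0.7 ppm at the CH₂ beside it, and −1.2 ppm at the CH₂ groups on either side of the ammonium. Then fix the software window on the methyl position you observe.

3. Repeat with an undecorated crown on the same thread, which should restore the upfield response. Also inspect your indicator for changes of 0.1–0.4 ppm well away from the stations, another sign of folding.

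4. If you need geometries for a redesign, perform several CREST searches with GFN-xTB for each state. Classify the results by solvent-accessible surface area and contacts at zinc, carrying forward closed, half-open and open examples.

5. Score those with G = E(gas, DFT) + G(thermal) + ΔG(solvation), since gas-phase energies alone may misorder them. Obtain relative populations from exp(−ΔG/RT), and confirm that the favored structures account for the methyl shift.

Calibration matters because this behavior is known for only a small family of molecules, and its explanation is mainly computational. Do not assume that the rule carries over to pyrene. Record both states of that version before choosing its window. A rigid arm that prevents contact with the triazolium should give the conventional upfield response.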